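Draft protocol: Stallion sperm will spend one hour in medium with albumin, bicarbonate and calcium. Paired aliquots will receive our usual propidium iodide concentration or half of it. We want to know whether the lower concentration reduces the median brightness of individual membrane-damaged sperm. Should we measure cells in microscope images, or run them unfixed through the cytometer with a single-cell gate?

Comments: The gate excludes part of the sample, which misleads when the excluded part bears on the answer. In this medium, motile sperm agglutinate and are gated out, so viability reads about 20–30 points low and total acrosome reaction reads high. Those percentages would require a fixable dye, fixation, dispersal and a check against motility.

Your endpoint, however, is brightness among dead sperm, which tend to stay single. Losing live cells shrinks the dim peak without moving the bright one. Use the cytometer, which measures many more cells for less work.

1. Stain both aliquots for the same time at the same sperm concentration.
2. Acquire them unfixed, with the usual gate and identical detector settings.
3. Compare the median fluorescence of the dye-positive populations.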